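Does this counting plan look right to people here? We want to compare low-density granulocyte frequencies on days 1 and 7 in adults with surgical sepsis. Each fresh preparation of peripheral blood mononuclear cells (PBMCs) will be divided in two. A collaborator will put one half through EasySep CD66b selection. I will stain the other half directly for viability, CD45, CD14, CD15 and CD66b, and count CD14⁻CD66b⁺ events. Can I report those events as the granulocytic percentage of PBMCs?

Yes, that is the standard measurement, and it suits your question.

The situation that causes trouble is treating a CD66b-selected product as purely granulocytic. EasySep CD66b selection from fresh PBMCs of adults with surgical sepsis retains CD14⁺ monocytic cells with low CD66b, in addition to the brightly stained granulocytic cells. A purity figure based only on CD66b lumps them together.

Your numbers will come from the unselected half, and your gate requires cells to be CD14-negative. A CD14⁺ monocytic cell falls outside that gate whatever the source of its CD66b signal. You can therefore follow the ordinary procedure.

1. Prepare the PBMCs with the same timing and density separation on both days, so that the visits are comparable.
2. Block Fc receptors to limit nonspecific antibody binding, then apply your planned panel.
3. Use your normal compensation controls. Place the CD66b boundary with a tube that has all the stains apart from CD66b.
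4. Exclude debris, doublets and dead cells, and gate CD45⁺ leukocytes. Include the events with high side scatter, because the granulocytic cells lie there.
5. Display CD14 against CD66b and count the CD14⁻CD66b⁺ population. CD15 can support the identification, but it need not define the gate.
6. Divide that count by the number of live single CD45⁺ cells and multiply by 100.
7. Compare days 1 and 7 with a paired analysis, since each patient supplies both values.

In your methods, state the gate and the denominator, and say that the cells were stained without prior selection. What your collaborator's magnet retains has no bearing on the tube you will analyze, so your experiment needs no additional purification or validation. Go ahead and report the CD14⁻CD66b⁺ frequency as the granulocytic percentage of PBMCs.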